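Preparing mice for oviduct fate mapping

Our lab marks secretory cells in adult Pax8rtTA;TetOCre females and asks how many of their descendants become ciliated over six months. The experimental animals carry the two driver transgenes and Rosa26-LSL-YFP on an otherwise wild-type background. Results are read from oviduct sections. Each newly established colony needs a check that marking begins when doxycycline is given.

YFP is the only conditional allele here. This driver's untreated activity in thymic epithelium becomes dangerous when it triggers growth, as with RB family inactivation. A fluorescent mark there neither enlarges the thymus nor alters oviduct counts, so the routine check suffices.

1. Give six females 2 mg/mL doxycycline in drinking water for two weeks to induce marking.
2. Keep six age-matched females untreated to reveal background.
3. Score the YFP-positive share of oviduct secretory cells, since these are the cells being traced.
4. Proceed if only treated oviducts are marked, because that establishes when labeling began.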